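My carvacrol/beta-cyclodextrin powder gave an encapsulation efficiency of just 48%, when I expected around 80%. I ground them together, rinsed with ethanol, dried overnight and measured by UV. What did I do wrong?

My best bet is the ethanol rinse. Carvacrol is very soluble in ethanol, which can pull it out of the cavity as well as off the surface. Use one brief rinse with a little cold hexane instead.

Next comes incomplete complexation, especially if you ground it dry. Knead a 1:1 molar mixture, about 115 mg carvacrol per gram of hydrated beta-cyclodextrin, with enough water to keep a paste for 30 to 45 minutes. Free carvacrol also evaporates, so rest the paste covered overnight, then dry it in a desiccator without heat or vacuum.

The assay could also read low, since neat ethanol doesn't dissolve the complex. Dissolve about 10 mg fully in 25 mL of 50% aqueous ethanol and read near 275 nm against matching standards. Check your starting ratio too, because a 1:1 complex holds only about 11% carvacrol by weight, and any excess counts as loss.

To tell these apart, assay one small batch straight after grinding, after rinsing and after drying, and measure the rinse too. A low first value points to extraction or evaporation during grinding. Lots of carvacrol in ethanol but little in a parallel hexane rinse implicates the solvent, while lots in both means poor complexation.

If kneading still disappoints, co-precipitate from water at about 55 °C, cooling slowly and refrigerating overnight.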